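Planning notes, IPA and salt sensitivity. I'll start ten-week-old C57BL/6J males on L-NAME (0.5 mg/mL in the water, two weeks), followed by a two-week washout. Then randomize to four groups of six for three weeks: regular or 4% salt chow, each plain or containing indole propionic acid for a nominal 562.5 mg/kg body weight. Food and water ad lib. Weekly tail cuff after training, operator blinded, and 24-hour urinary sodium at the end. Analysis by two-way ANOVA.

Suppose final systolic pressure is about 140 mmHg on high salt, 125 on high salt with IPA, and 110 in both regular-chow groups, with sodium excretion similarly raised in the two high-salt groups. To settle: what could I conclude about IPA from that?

My first question is what IPA does to the chow besides delivering a drug. If it tasted unpleasant, the mice might eat less salt and have lower pressure for that reason alone. To explain half of a 30 mmHg rise, though, I would expect intake to have to fall substantially, perhaps by a third to a half. At steady state, daily urinary sodium tracks intake, so similarly raised excretion in both high-salt groups argues directly against that. It also makes serious underfeeding unlikely, as does the unchanged pressure with IPA on regular chow. Routine body weights and food and water records would cover the earlier weeks. Even if the IPA were a sodium salt, a daily dose would add roughly 0.07 mmol of sodium against more than 2 mmol from the salty chow.

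Next I wonder about leftover L-NAME. Two weeks is ample for the drug to clear, and the lasting susceptibility to salt is the purpose of the pretreatment. All groups receive it before randomization, and pressures of 110 on regular chow fit recovery. Warming and restraint for the tail cuff can raise readings, but training limits this, and a general calming or tail blood flow effect of IPA should also have appeared on regular chow.

I would therefore conclude that dietary IPA attenuates salt-induced hypertension in L-NAME-primed male mice, cutting the rise from about 30 to 15 mmHg without evidently lowering salt intake or baseline pressure. The salt-by-IPA interaction and its confidence interval are the formal test of that selectivity. The protection is partial and applies to this nominal dose. I could not assign a mechanism, and similar sodium excretion would not exclude a renal action, since the treated mice are excreting the same load at a lower pressure.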